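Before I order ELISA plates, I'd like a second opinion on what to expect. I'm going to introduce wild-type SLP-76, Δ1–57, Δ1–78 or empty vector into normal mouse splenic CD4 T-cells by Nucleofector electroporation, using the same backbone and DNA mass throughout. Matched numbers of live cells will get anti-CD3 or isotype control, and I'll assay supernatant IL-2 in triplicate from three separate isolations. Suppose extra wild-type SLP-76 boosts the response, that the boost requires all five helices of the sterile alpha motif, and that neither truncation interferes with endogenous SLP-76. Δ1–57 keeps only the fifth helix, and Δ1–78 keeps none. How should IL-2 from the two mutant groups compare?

The comparison turns on whether one helix provides any of the domain's function. Under the stated assumptions it does not, because the boost needs all five. Both truncations therefore lack the boost, and both leave endogenous SLP-76 free to support the normal anti-CD3 response.

One concern is that the mutants could differ in expression, for example if the stranded fifth helix destabilised Δ1–57. However, different amounts of two proteins that neither enhance nor inhibit signalling should give the same IL-2. A difference would require appreciable nonspecific toxicity, which is unlikely with matched DNA and live cell numbers.

Another is that nucleofection stresses primary mouse T-cells and reaches only some of them, while anti-CD3 without costimulation gives modest IL-2. These effects could shrink the wild-type boost, but they apply across groups and would not separate the mutants. The wild-type group will show whether the assay can detect an enhancement.

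Δ1–57 and Δ1–78 should thus give about the same IL-2 after anti-CD3, both near the empty-vector level and below wild-type SLP-76. Both should remain above their isotype controls, and retaining the fifth helix should confer no intermediate response.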